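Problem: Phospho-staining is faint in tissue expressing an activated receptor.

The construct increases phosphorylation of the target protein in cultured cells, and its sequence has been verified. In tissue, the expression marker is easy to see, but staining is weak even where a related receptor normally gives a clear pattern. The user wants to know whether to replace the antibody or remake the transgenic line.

Scoring this as a failed stain or a dead construct could discard real inhibition. A fully active receptor can monopolize a co-receptor and remove more endogenous signal than it generates. Unstimulated cultures have almost none to remove.

First, inspect cells outside the mapped expression domain. If their normal pattern is missing too, check the staining. If it is intact, suspect suppression and compare with knockdown of the related receptor.

Next, identify the partners both receptors need and raise the level of the likeliest one, with and without the activated receptor. Signal that returns or exceeds normal in the combination, while the partner alone changes little, points toward titration. This remains an inference, because the partner may also stimulate the introduced receptor.

To learn why direct output fails to fill the gap, deplete that receptor's preferred substrate with and without the transgene. Any transgene-dependent signal that emerges is probably direct if it survives knockdown of the related receptor.

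Examine loss-of-function mutants before describing the inhibition as a normal role.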